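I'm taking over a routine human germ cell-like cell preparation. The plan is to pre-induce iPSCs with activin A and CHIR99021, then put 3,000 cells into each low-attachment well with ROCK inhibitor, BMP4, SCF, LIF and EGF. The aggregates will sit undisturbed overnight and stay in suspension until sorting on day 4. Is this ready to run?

The quiet first night makes me pause, since leaving cells to settle can change their fate if it postpones the cue they need. In the Geltrex overlay method, matrix added at about 2 hours, with ROCK inhibitor, yields germ cell-like cells, while a 24-hour wait yields epiblast-like or amniotic cysts without them. Why is unknown.

For that problem to arise, though, there must be an overlay to postpone. These aggregates have none. Their induction comes from added cytokines, which are present from the moment they enter the wells, so the night delays nothing. The 2-hour rule doesn't apply, and I'll run the preparation as written and sort on day 4.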